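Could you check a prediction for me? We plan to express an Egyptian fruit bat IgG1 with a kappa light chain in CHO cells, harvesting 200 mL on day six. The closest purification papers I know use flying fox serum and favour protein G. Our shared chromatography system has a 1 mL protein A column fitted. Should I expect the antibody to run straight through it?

I wouldn't assume so. You are predicting the behaviour of one molecule from that of a mixture. A result on pooled material reflects whichever members dominate it, and an individual member may behave quite differently.

Serum can contain several IgG subclasses, while your cells will make just one. The papers could therefore lead you to abandon a usable column. That would be a mistake with black flying fox IgG1, whose recombinant form purifies on protein A as well as G, despite the serum preference. Subclass mixture is a plausible explanation, though it is untested.

For your species, binding is only a prediction. Align your Fc with human IgG1 and inspect the protein A contact residues at the CH2–CH3 junction. If they are largely conserved, load some clarified supernatant, staying below capacity. Elute at pH 3.0 and neutralise promptly. Then compare the heavy chain in the load, flow-through and eluate, and move to protein G if substantial intact antibody remains unbound.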